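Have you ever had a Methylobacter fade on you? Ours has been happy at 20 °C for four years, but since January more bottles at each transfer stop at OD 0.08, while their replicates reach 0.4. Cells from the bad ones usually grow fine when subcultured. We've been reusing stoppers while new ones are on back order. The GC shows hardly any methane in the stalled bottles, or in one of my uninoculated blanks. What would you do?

Your stoppers are almost certainly leaking, and the strain is probably fine. An uninoculated blank can't consume methane, and an OD of 0.08 is too little growth to explain an empty headspace. Recovery on subculture also fits cells that simply ran out of substrate.

There are three places I'd look, in this order:

- Reused stoppers stop resealing after repeated punctures and autoclaving. Discard any that are hardened, cored or heavily pierced, and check that no silicone ones have crept in among the butyl, because silicone is very permeable to methane.
- Loose crimps or chipped rims can defeat even a good stopper. Inspect the bottles, and adjust the crimper if the caps turn easily by hand.
- Some bottles may never get their full dose, for instance if rubber blocks the gassing needle. Use a fresh needle and add a measured volume by syringe.

To tell these apart, gas about ten uninoculated bottles as usual, half with your best stoppers and half with your worst. Measure methane immediately and after three to seven days. A low first reading points to gassing, loss mainly with worn stoppers confirms the rubber, and loss in both groups suggests crimps or rims. For a quicker screen, inject air to a modest overpressure and look for bubbles under water, though this can miss slow leaks.

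Until the order arrives, borrow thick butyl stoppers or save those that pass for your stock cultures. Use 23 gauge or finer needles, pierce a new spot each time, and incubate the bottles inverted so liquid covers the seal. Keep at least three per transfer, subculture from one that reached 0.4, and hold the parent until its successors have grown. Recently stalled bottles should pick up with a sound stopper and your usual methane and air mixture.

If you run out of good stoppers, keep plates or loosely capped cultures in a gastight jar under about 20% methane in air, away from ignition sources.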